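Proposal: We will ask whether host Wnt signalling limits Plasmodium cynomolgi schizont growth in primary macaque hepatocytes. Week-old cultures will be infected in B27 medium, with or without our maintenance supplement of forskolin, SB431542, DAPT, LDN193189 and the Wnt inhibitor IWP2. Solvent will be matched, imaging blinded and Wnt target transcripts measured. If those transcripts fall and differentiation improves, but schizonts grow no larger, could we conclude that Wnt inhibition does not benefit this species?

Review: With a negative result, most readers would ask whether the inhibitor worked, which the fall in transcripts would answer. My difficulty is that five things change and the conclusion concerns one. When interventions are delivered together, their joint outcome cannot be shared out among them, and a real benefit can disappear in company even though its target has been hit.

Here IWP2 would be judged by the behaviour of the whole supplement. Applied to P. falciparum in human hepatocytes, that argument gives the wrong answer. IWP2 alone enlarges those schizonts, and SB431542 and DAPT have benefits too, yet the full cocktail gives no gain and probably does harm. Why is unknown. Whether P. cynomolgi responds similarly is an open question, but you could be dismissing a pathway that matters. You could conclude only that this supplement fails to enlarge schizonts.

Each additive needs its own test against the parasite, since better differentiation does not ensure better growth, and mixtures cannot be read as the sum of their ingredients. Add an arm with only 0.5 µM IWP2, renewed daily from the day after plating and continued after inoculation. Add another with the Wnt activator CHIR99021 at 3 µM, which should shrink schizonts if your hypothesis holds. Match donor and sporozoite batch across arms, measure about 100 schizonts per well, and compare median areas across at least three independent experiments.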